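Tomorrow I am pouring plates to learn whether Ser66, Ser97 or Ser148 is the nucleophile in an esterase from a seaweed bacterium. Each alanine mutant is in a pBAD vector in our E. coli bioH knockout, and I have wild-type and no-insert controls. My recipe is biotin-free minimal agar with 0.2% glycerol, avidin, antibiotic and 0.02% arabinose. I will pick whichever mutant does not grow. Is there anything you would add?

Add a batch without arabinose, and let that batch decide. E. coli needs very little biotin, so an induced mutant can make enough despite having lost its catalytic serine. With your recipe alone, all three might grow.

Glycerol allows a low background of pBAD expression. Check that this supports the wild type while the no-insert control fails, and if the wild type needs help, supply the smallest effective dose of arabinose. Then pick the mutant that fails under those conditions. Keep it as your candidate even if it thrives on the fully induced plate.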